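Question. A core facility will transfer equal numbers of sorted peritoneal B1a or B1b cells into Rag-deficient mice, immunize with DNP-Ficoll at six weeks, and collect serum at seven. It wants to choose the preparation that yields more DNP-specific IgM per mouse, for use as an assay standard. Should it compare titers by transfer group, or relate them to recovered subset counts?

Model answer. Sorted populations are being left to expand before testing, which gives them time to change composition. That misleads when their output is attributed to the cell type originally injected. B1a recipients can gain B1b cells, for instance, masking a difference between subsets. Findings differ among laboratories, so anyone making claims about the subsets should check both counts in each mouse.

This facility, however, is choosing a preparation by its yield. Any change in the graft is part of what that preparation delivers, and antibody from newly arisen B1b cells still ends up in the collection tube.

It should compare transfer groups directly. Assay all sera against one reference, treat each mouse as a replicate, and choose the preparation with the better yield. Subset counts are unnecessary for that decision.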